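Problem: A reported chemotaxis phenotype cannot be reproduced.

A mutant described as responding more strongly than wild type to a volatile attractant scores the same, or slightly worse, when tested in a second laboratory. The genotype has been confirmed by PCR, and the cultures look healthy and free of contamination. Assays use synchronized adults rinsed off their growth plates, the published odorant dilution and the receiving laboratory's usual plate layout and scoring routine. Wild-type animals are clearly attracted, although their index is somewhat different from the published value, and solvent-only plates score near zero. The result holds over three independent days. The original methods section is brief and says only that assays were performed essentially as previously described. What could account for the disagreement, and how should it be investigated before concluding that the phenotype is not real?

Most likely the two laboratories are running different assays, as the shifted wild-type index hints. I would consider these causes in order:

1. The layout or scoring hides the difference. Distance to the odor, azide use, scoring time and exclusion of worms at the origin all affect the index. A mutant that arrives sooner or stays longer may win under only one protocol.
2. The effective dose differs. Spot volume, stock age and agar alter the gradient, and enhancement is invisible if wild type is near its ceiling. Run a tenfold dilution series, aiming for a wild-type index near 0.5.
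3. The animals are in a different state. Match age, temperature, food and time since washing, and check whether the originals were picked. Washing makes touch-insensitive mec-4 worms clump for about 15 minutes, and a late start in a fading gradient could hide an enhancement. If your mutant clumps too, give both strains the same wait to disperse before adding odor, then add any azide 5 minutes later.
4. The backgrounds differ. PCR confirms only one locus, so request both original strains.

Start by asking the authors for their bench protocol and raw counts. Then run both protocols side by side with both laboratories' strains, scoring blind, with at least three plates per condition on three days. Count at 15, 30 and 60 minutes and at each protocol's endpoint, including worms at the origin.

If the phenotype follows the protocol, swap one variable at a time. If it follows the stock, outcross and test an independent allele or rescue. If it never appears, ask the original laboratory to repeat it blind before calling it irreproducible.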